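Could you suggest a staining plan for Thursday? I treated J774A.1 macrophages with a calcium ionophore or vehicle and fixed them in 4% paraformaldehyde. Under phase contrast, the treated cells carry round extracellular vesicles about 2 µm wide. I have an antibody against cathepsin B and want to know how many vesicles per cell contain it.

Large vesicles stay fragile after fixation, and just 0.01% SDS plus 0.004% Triton X-100 can release them while the cells stay put. Standard 0.1% Triton would therefore deplete your counts.

Count vesicles per cell by transmitted light first. Then apply PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature. Give one gentle PBS wash, and block and stain without detergent. Roughly half may disappear anyway, so report your numbers as minimums. That estimate is loose, so repeat the transmitted-light count afterward to learn your own loss.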